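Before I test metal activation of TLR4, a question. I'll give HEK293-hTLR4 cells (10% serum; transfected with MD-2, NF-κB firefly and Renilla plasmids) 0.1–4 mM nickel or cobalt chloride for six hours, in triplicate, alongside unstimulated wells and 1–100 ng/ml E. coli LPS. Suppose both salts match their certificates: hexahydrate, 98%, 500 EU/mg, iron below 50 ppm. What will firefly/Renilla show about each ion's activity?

The reporter responds to anything that activates TLR4/MD-2, so the certified endotoxin needs converting into a dose. Both hexahydrates weigh about 238 g/mol, making 1 mM equal to 0.238 mg/ml. At 500 EU/mg, that delivers about 119 EU/ml. Using the rough conversion of 10 EU per ng of E. coli LPS, the 0.1 to 4 mM series carries about 1.2 to 48 ng/ml of LPS equivalent.

That spans most of the positive control range. Serum supplies soluble CD14 and LPS-binding protein, so these cells should respond at low ng/ml concentrations. Endotoxin units do not translate exactly into cellular potency, but even tenfold weaker material would matter at the higher doses. Because contaminant and metal rise together, endotoxin alone could produce a convincing dose response. Unstimulated wells and Renilla normalization do not correct for this, and cells lacking TLR4 would lose both responses.

Nickel and cobalt can activate human TLR4 themselves, so a real metal contribution is likely, but its size would be hidden. Toxicity at the top doses could further distort the ratio by lowering Renilla, which the raw counts and a viability check would reveal. Iron, at below roughly 1 µM even at the highest dose, is negligible beside that already in serum.

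Firefly/Renilla will most likely rise with both salts, perhaps flattening or falling at toxic doses, but it will not establish either ion's activity or rank the two. The experiment needs low-endotoxin salts, ideally contributing under about 0.1 EU/ml at 4 mM, which means about 0.1 EU/mg, verified with spike recovery because metals can interfere with the assay. Polymyxin B, shown to block a matched LPS dose, provides a supporting check. A TLR4 H456/H458 mutant, which retains LPS responsiveness while losing the metal response, would then identify the ion-specific signal.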